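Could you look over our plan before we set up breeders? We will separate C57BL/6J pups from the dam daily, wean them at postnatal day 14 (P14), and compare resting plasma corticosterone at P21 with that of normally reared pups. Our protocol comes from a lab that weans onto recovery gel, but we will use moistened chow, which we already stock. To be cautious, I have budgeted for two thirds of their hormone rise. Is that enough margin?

Choose the weaning diet first, and pilot it before fixing your numbers. On moistened complete chow, expect weight and resting corticosterone near control values. Low-protein, vitamin-free recovery gel fed alone lowers weight and raises corticosterone, possibly through malnutrition. Your two thirds may therefore be a share of an effect that chow removes.

If you want separation with adequate nutrition, keep the chow and consider behavior or stress reactivity as your primary outcome. If you need the resting rise, match their gel formulation, amount, feeding window and chow access. Call that model combined separation and nutritional stress, and agree on humane endpoints covering failure to grow.

The evidence covers only one strain at P21, so run several normally reared litters and several separated litters per candidate diet. For 80% power at two-sided α = 0.05, you need about 16 × (SD/difference)² litters per group, where SD is the standard deviation of litter means. If the pilot difference is near zero, reconsider the diet or outcome.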